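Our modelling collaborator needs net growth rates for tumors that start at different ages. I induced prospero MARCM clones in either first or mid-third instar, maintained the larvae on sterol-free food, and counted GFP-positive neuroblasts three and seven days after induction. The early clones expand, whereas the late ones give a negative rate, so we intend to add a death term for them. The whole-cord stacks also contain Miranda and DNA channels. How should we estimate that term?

Your negative rate comes from clones induced late and then held for a week in larvae. Under those conditions, many mutant neuroblasts become quiescent-like and lose GFP but keep Miranda. Early clones usually contain Chinmo-positive cells that sustain growth, so they should be less affected. Your death term could simply be fitting the loss of fluorescence.

Rescore the stacks before fitting anything. Search the whole Miranda channel for connected clusters of supernumerary neuroblasts, and count their cells regardless of color. Include completely unlabelled clusters, and exclude solitary normal neuroblasts by reference to controls matched in age and food. Cluster membership only suggests common descent, so check it against GFP in young clones and repeat the fit without ambiguous cells.

For each induction age, calculate net growth per day as ln(N7/N3)/4, where N is the mean Miranda count per cluster. Your present estimate contains the extra term ln(f7/f3)/4, where f is the fraction of those cells that is green. A revised rate near zero is consistent with arrest. If it remains negative, test for death and differentiation before modelling either.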